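An estimate can look secure simply because all its repeats rest on the same assumption.

Consider testing for weak gene flow between species, with one sequence from each. Several three-species analyses may agree, yet their support can vanish in a fuller model with more species. Blended parental sequences and poorly estimated population sizes are possible reasons. Agreement among similar analyses says little about what they all omit.

Exercise.

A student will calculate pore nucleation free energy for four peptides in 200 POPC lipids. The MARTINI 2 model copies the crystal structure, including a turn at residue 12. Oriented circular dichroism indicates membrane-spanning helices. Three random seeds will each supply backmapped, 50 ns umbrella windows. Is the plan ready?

Solution. The seeds resemble the small species sets, because they vary something while leaving the model's assumptions alone. Here the untested assumption is the turn.

The analogy gives no direction, but this system has a known one. A coarse-grained hinge can trap peptides in U shapes that outlast the atomistic windows. They stabilize the pore less, so three matching profiles could all be tens of kJ/mol too high.

Conflicting gene-flow verdicts must stay unresolved, whereas here an experiment favours one model. The student should assign every residue as helical, including residue 12. Since other labs' findings are mixed, the student should also count spanning and U-shaped peptides before and after backmapping and, if affordable, report a hinged run separately.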